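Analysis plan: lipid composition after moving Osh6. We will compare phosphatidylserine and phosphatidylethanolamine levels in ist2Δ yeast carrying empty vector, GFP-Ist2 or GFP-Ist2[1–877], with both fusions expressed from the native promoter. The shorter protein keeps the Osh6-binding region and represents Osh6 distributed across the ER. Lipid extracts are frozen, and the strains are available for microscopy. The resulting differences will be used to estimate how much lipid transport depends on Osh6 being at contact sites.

Ending Ist2 at residue 877 leaves its long disordered tail anchored at only one end. This protein can mislocalize and apparently aggregate, so lipid changes may reflect lost functional Ist2. Because labs report mixed results, we will first image it beside full-length Ist2 and an ER marker. Recurring puncta or weak signal will exclude it from the estimate. We will pilot an untested alternative, grafting residues 704–761 onto a well-behaved ER protein with a spacer. Only constructs showing a nuclear ring and binding-site-dependent Osh6 recruitment will count as relocation.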